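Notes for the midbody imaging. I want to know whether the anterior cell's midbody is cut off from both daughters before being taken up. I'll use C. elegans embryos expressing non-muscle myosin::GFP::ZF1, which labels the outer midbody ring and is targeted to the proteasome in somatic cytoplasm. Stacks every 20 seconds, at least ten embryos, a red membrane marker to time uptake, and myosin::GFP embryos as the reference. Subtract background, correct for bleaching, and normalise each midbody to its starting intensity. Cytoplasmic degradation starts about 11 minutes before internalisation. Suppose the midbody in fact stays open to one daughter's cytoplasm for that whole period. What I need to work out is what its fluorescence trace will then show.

If I ended up wrongly declaring this midbody released, it would be because its fluorescence persisted despite an open connection. The hidden step would be access: reporter packed into the ring might escape degradation. Neither cytoplasmic fading nor the myosin::GFP reference would reveal that.

How likely is it? The dense microtubule core might exclude large complexes, but my reporter is in the outer ring, where myosin should be much more exposed. The ubiquitin ligase can reach it there, and any subunits that exchange will be replaced from a shrinking fluorescent pool. Both routes would have to be nearly blocked for 11 minutes to give a flat trace. I can readily imagine a lag, but complete protection seems unlikely. Both daughters of the anterior cell are somatic, so a connection to either exposes the reporter to degradation.

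I also wonder whether ordinary myosin loss from a maturing ring could mimic degradation. The myosin::GFP embryos measure that loss, so I should judge the tagged trace against theirs.

If the midbody stays open, I expect its normalised fluorescence to start falling at or shortly after the onset of cytoplasmic degradation and to be clearly below the reference before internalisation, though not necessarily at background. Frames every 20 seconds give me about 33 points across that window, enough to follow the decline. A trace that instead tracks the reference would support separation from both daughters before uptake.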